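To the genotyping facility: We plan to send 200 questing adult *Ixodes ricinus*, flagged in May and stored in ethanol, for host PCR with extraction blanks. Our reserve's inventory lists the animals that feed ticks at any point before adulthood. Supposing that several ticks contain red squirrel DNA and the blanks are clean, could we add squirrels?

Reply: You would be reading a trace long after it was deposited, and such traces mislead when credited to the wrong source. In single-cell secretion assays, for instance, antibody drifts into a neighbour's capture particle and makes an idle cell look productive. In adult ticks, larval host DNA can survive two molts and pass for the nymphal meal, even as the only detection. Labs disagree on how often, so check that before any later study of stages.

The error requires a claim about which meal, however, and your inventory accepts either. Yes, add squirrels. Send the ticks as planned, and we will run our usual triplicates and count each host once per tick.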